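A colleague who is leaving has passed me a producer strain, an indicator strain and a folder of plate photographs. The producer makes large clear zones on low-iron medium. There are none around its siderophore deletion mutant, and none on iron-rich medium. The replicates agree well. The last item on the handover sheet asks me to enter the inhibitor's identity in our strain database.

These look like two lines of evidence, yet iron and the deletion turn off one pathway. Anything else relying on it would disappear too. I will enter "unidentified" while I measure the producer's siderophore level and try verified pure material around that dose, using the same indicator and agar, with iron-bound and solvent controls. I also want extracts from several iron-poor media compared on one agar, since a siderophore-rich but inactive extract would suggest it is not enough. The entry changes if realistic doses give large zones and activity follows the siderophore during purification.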